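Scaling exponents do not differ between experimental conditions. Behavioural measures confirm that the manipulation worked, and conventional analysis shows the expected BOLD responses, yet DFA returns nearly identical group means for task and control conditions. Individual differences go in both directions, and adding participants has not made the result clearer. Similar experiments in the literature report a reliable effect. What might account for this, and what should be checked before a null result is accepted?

My best bet is that your DFA is measuring something different from the published analyses, although a true null is quite plausible. Behaviour and BOLD amplitude can change without any change in temporal scaling.

Check the design and fitting range first. Published effects often compare several minutes of continuous task with rest, and an active control may lower the exponent just as much as the task does. If your conditions alternate in short blocks, longer DFA windows mix them. If you joined short segments, that can raise task exponents towards resting values and hide a gap, so compare with intact runs over the same scales. Where possible, use continuous runs of equal length, ideally 300 volumes or more, with windows from about 10 volumes to between a tenth and a quarter of the run. Overlay the log-log curves for the two conditions, since one slope can hide differences on either side of a bend.

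Preprocessing comes next. Band-pass filtering can impose similar slopes on both conditions, while evoked responses add power at the task frequency. Rerun with only detrending and nuisance regression, with and without the task model removed. Use the regions reported previously, because whole-brain averages can cancel local effects.

Then consider noise. Differences in both directions are just what unreliable estimates produce, so see whether each person's difference replicates across runs or halves. If it does, you have real heterogeneity, worth testing against performance, motion and breathing. If not, longer recordings are the remedy for individual estimates.

The quickest overall test is to simulate series with the published exponent difference, at your run length and sample size, and pass them through the entire pipeline. Failure to recover it means your analysis is insensitive. Task versus rest, if available, provides a useful positive control.

If those checks pass and a wavelet estimator agrees, report the paired difference with its confidence interval and an equivalence test against the smallest effect you care about. An interval excluding the published effect is an informative null, whereas one including both that effect and zero is inconclusive.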